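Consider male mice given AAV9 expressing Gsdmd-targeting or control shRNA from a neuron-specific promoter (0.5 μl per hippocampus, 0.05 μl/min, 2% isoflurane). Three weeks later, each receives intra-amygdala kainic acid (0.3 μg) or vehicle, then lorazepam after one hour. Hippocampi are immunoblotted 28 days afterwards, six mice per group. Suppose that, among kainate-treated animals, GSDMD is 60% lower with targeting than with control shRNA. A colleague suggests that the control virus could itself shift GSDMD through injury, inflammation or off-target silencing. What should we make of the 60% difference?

The colleague's mechanism is plausible, since needle injury, AAV exposure and hairpin expression can all provoke inflammation, which can raise GSDMD. However, both groups receive the same surgery, capsid, promoter, kainate and lorazepam. With matched titres, these effects are shared, and the blot comes seven weeks after a small, slow injection, when the acute injury response has largely subsided.

Only an effect peculiar to the control hairpin would create a false difference. Off-target silencing that lowered GSDMD in controls would make the knockdown look smaller. To produce the whole result, the control sequence would have to raise GSDMD 2.5-fold over an equally treated group carrying an ineffective targeting hairpin. That is a large sequence-specific effect, and nothing here suggests it.

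The blot also includes glial GSDMD, which a neuronal promoter should largely spare. This could dilute the neuronal knockdown, while reduced injury and gliosis could add to the fall, so the percentage describes the whole tissue and need not equal the efficiency within neurons.

The difference is best read as a real effect of the targeting shRNA, which lowers total hippocampal GSDMD by about 60% relative to control shRNA, 28 days after kainate. The control virus is the appropriate baseline for that claim.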